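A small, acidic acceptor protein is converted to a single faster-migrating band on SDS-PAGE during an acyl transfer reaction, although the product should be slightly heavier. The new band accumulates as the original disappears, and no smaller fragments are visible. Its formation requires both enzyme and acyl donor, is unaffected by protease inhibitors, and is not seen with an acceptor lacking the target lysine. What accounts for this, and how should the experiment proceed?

The faster band is almost certainly the acylated product. Small acidic proteins bind SDS poorly and migrate anomalously, so acylation can speed them up despite the added mass, as octanoylation does for E. coli GcvH. Neutralising a lysine and adding a hydrophobic chain may alter SDS binding or conformation, though the exact cause is uncertain. The dependence on enzyme, donor and target lysine, with no fragments or effect of inhibitors, argues strongly against proteolysis.

Confirm the assignment once by intact mass spectrometry, looking for the expected increase, such as 126 Da for octanoyl or 188 Da for lipoyl. A modification-specific antibody or labelled donor is a good alternative.

Then use the shift as the assay. Run a time course beside a no-enzyme control, quenching in SDS loading buffer. Quantify product as a fraction of both bands, calibrated with known mixtures, and take rates from the early linear portion. For kinetic constants, prefer reversed-phase HPLC.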